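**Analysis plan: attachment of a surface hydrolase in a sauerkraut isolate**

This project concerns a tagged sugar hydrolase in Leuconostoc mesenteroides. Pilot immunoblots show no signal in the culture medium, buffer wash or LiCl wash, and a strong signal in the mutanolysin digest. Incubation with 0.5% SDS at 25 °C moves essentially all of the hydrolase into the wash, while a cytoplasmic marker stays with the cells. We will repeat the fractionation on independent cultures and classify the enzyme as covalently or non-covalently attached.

**Rationale.** Fractionation becomes ambiguous when a protein withstands both washes and emerges only after wall digestion. Tight binding, trapping and covalent linkage can all produce that result, so a claim of anchoring then requires a sortase-null strain, a sorting-motif mutant or chemical evidence. Our hydrolase is removed by mild SDS treatment, which cannot cleave a bond to peptidoglycan. Standard fractionation of the existing strain is therefore sufficient.

**Procedure.**

1. We will harvest each culture at the growth stage used in the pilot and retain its medium. The untagged parent will serve as the control for antibody specificity.
2. Separate portions of cells will receive buffer alone, 0.5% SDS (25 °C, 90 minutes), 1 M LiCl (42 °C, one hour), or mutanolysin with protease inhibitors in 0.5 M sucrose. We will keep both supernatants and pellets.
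3. Each lane will represent the same quantity of cells, defined as optical density times culture volume.
4. We will probe for the tag, for the cytoplasmic marker to monitor leakage, and for a known non-covalently bound protein to verify extraction.
5. Using unsaturated exposures, we will calculate the share released by each wash as the wash signal divided by the sum of the wash and residual cell signals. Washed pellets will be digested before loading so that wall-bound material can enter the gel.

**Interpretation.** Reproducible release by SDS from intact cells will be reported as showing that the hydrolase is not covalently bound to the wall. Its resistance to LiCl does not weaken this conclusion, because the two reagents disrupt different interactions and release by either is informative. Its presence in the digest of unwashed cells is compatible with non-covalent binding. We will make no claim about which envelope component holds the enzyme, and no sortase deletions or mass spectrometry are scheduled.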